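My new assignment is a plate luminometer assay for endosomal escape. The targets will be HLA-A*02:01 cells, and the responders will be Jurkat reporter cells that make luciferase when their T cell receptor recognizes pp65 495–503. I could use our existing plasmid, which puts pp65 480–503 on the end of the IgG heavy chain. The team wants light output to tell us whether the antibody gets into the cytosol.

What could make a well light up? The reporter sees peptide–MHC and has no way of knowing how it formed. The protein from our plasmid stops at the epitope's final anchor residue, and that fusion loads surface MHC-I from the medium. A bright well could therefore come from an antibody that never escapes. Switching to a luminometer does nothing to change this.

So recloning comes first. Running the insert through to 516 supplies a 13-residue native tail, which prevents loading from the medium and still allows presentation after delivery. A shorter primer is tempting, but below roughly seven tail residues I would have nothing displayed. The upstream part can stay as it is.

I also want an escape-deficient antibody with the identical insert, tested at 37 °C and the same dose on the reporter plate. Light from both would mean redesigning, and light from neither would send me to examine delivery and processing. Free 495–503 peptide remains my positive control, since direct loading is its job. I'll build both 480–516 constructs before booking the reader.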